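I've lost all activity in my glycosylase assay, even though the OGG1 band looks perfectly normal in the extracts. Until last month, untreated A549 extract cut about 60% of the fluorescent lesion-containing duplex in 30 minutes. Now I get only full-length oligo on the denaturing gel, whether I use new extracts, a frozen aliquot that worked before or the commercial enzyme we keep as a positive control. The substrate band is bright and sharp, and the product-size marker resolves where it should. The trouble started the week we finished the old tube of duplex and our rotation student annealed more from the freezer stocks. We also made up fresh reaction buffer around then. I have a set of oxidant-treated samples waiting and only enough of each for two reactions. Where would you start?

I'd start with the new duplex, and keep the treated samples frozen. The commercial enzyme failing too points to a shared reagent, and OGG1 needs 8-oxoG paired with C. Unannealed oligo would look just as bright and sharp on a denaturing gel.

Ask the student to show you the tubes and calculations. A missing, wrong or overdiluted complement is likeliest, followed by a version with A opposite the lesion or an undamaged control strand. A native gel beside the labelled strand alone will reveal failed annealing, though not those last two mix-ups.

Anneal a fresh batch from verified stocks with a 1.5-fold excess of complement in 10 mM Tris, 50 mM NaCl and 1 mM EDTA. Heat to 95°C for five minutes and cool over an hour or two.

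Then test both duplexes with commercial enzyme, each in your buffer and the supplier's. If the failure follows your buffer, remake it, checking pH and salt. If nothing cuts, check that any alkali step is still being done (fresh 0.1 M NaOH, 90°C, five minutes), since OGG1 nicks the backbone poorly. If Fpg can't cut the fresh duplex either, reorder the lesion oligo.

Once your good frozen extract is back near 60%, run one reaction per treated sample with that same duplex batch, keeping the second in reserve.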